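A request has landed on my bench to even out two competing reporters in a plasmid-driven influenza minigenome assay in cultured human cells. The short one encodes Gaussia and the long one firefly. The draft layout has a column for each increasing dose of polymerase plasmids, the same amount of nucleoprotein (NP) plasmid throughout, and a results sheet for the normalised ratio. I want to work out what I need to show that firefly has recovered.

The thing that catches my eye is that NP stays flat while polymerase climbs. In HEK 293T cells with WSN NP-segment reporter ends, that lowers raw expression, especially of the long firefly reporter, while pulling the normalised ratio towards balance. The sheet would score a loss as a success. Perhaps the extra polymerase leaves too little NP for the longer RNA, but I don't need the cause to fix the layout.

I'll raise NP alongside PB1, PB2 and PA, since that increases raw firefly in the same system. My 96-well baseline will be 50 ng of each, plus 50 ng per reporter, with filler keeping total DNA equal across doses. Each dose gets four wells of firefly alone, four of Gaussia alone and four of both, read at 24 hours.

The sheet can keep its ratio, which is co-transfected firefly/Gaussia over singly transfected firefly/Gaussia. I'll add columns for all four raw signals against baseline. I'll report recovery only where co-transfected firefly itself goes up, and recommend the dose where it is highest.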